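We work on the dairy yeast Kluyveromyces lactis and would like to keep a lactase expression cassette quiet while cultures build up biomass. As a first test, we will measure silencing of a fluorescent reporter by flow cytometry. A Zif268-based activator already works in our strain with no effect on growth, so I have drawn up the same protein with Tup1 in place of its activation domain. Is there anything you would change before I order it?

Order a TetR–Tup1 fusion too, with a nuclear localisation signal and a reporter carrying four tet operators. In Saccharomyces cerevisiae, Zif268 can be harmless in an activator yet cripple growth when joined to Tup1, even at moderate expression. It probably represses essential genes near chance matches to its short site. TetR recognises a much longer site and gives repression with normal colony growth there. Neither outcome is established for your species, so plate both constructs beside an empty vector and compare colony growth before scheduling cytometry.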